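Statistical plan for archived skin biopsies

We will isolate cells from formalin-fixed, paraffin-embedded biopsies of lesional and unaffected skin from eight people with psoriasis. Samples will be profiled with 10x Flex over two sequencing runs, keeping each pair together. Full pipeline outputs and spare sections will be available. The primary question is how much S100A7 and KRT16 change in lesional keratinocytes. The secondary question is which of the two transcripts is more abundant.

The default matrix adds together each gene's probes, which can hide one probe supplying nearly all the signal. This occurs in pancreatic organoid cultures with the Human Transcriptome Probe Set v1.1.0. Its extension to archived skin is not established, so we will check before interpreting either gene.

The main analysis will have three steps.

1. From the raw probe-by-barcode matrix, we will pool each probe's counts by sample and cell type, including T cells as a population that should lack both genes.
2. We will compare probe totals within each gene, normalize each pool to its total counts, and calculate each probe's lesional-to-unaffected fold change.
3. Where fold changes agree, we will keep the default sums. We will validate by RNA in situ hybridization if they differ beyond replicate scatter, weak probes are too sparse to judge, or T cell signal clearly exceeds ambient background.

These steps reveal imbalance without identifying its cause. Differing efficiency is likely but untested, and isoform use or binding to related transcripts remains possible.

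A supporting analysis will use filtering, which is workable but not shown to be more accurate.

4. We will calculate each probe's mean raw count across all cells, including zeros, and drop those below 20% of their gene's highest mean. Roughly 30% of probes may go, some perhaps through counting noise in barely detected genes.
5. We will compare the retained lists between runs and first try one shared list if they differ.
6. We will average the remaining probes per gene in each cell, then normalize. Averages are fractional, so models requiring integers will receive sums.
7. We will repeat the main comparison both ways and inspect individual probes wherever conclusions differ. Agreement will not validate a dominant probe, since both methods rely on it.

Neither balanced probes nor filtering guarantees equal detection of different genes. We will therefore rank S100A7 against KRT16 only after confirmation by digital PCR on microdissected epidermis.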